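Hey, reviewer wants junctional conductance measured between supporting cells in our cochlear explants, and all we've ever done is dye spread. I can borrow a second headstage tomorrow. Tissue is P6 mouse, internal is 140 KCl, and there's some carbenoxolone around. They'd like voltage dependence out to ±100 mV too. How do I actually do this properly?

Use dual whole-cell voltage clamp, with isolated pairs for the voltage dependence. Supporting cells in the explant are so well coupled that current escapes into the network and much of your voltage drops across the pipettes. Intact tissue is good practice for tomorrow, but gives you only apparent coupling.

For pairs, digest the epithelium in trypsin for about 5 to 10 minutes, triturate gently and pick doublets once they settle. Use 3 to 4 MΩ pipettes. Your KCl will work, but CsCl with 5 to 10 mM EGTA, 10 mM HEPES and 3 mM MgATP at pH 7.2 reduces potassium currents and calcium-dependent uncoupling. Check the borrowed headstage on a model cell, zero both offsets and turn leak subtraction off.

Hold both cells at the same potential, say 0 mV with cesium or −40 mV with potassium, and step one by ±10 mV. The current change in the unstepped cell, sign reversed, is the junctional current. Divide it by the true junctional voltage, which is the difference between the cells after subtracting each pipette's current times its series resistance from its command. Swap cells to check that they agree.

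Then step to ±100 mV in 20 mV increments, for 5 to 10 seconds each with 20 to 30 seconds of recovery. Precede each with a 10 mV pulse to track rundown. Plot steady-state over instantaneous conductance against corrected voltage, and fit each polarity with a Boltzmann. Favor weakly coupled pairs, because with 10 MΩ access on each side, a 50 nS junction sees only half your command and can look falsely voltage independent.

Finish with 100 µM carbenoxolone for 10 minutes or so to confirm that the current is junctional, expecting poor washout. Aim for six to ten pairs from at least three animals. If dissociation fails, report coupling coefficients and input resistance in the explant before and after block, and explain why ±100 mV can't be controlled there.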